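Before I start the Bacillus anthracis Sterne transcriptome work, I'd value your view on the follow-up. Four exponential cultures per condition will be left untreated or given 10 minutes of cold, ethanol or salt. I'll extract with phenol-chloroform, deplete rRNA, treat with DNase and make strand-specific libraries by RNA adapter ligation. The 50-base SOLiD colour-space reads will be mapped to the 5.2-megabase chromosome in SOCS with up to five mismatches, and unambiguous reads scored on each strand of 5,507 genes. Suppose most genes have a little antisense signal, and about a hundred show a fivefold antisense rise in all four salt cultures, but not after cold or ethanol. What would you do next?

My first thought is whether five mismatches in 50 colours could put reads in the wrong place or on the wrong strand. A chromosome of this size offers about ten million positions across both strands, and the chance of an unrelated read matching any of them that well is vanishingly small. Real repeats are the exception, but keeping only unambiguous reads removes most of those. Colour space does not erase orientation either, since the opposite strand gives the reversed colour sequence. To explain the result, mismapping would have to favour the same hundred genes in salt alone, which could happen for the odd paralogue of an induced gene but hardly for the set.

I also wonder about sense RNA leaking into the antisense count. Ligating adapters to RNA fixes orientation before reverse transcription, and DNase limits the genomic background. Some of the faint, widespread signal may still be noise, but leakage would simply follow each gene's sense expression, which is easy to see in the same data. The untreated, cold and ethanol libraries make a general preparation artefact unlikely.

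I would therefore treat this as a real salt-associated antisense response and go on to characterise it. I would first plot coverage on both strands around the hundred genes, separating transcripts with their own start from extensions of neighbouring salt-induced operons, and rank them by abundance and by what the sense transcript does. I would confirm five to ten in fresh cultures by strand-specific Northern blot or tagged-primer RT-qPCR, map their ends by RACE, and look for shared promoter motifs. A short time course comparing salt with an iso-osmotic sugar would distinguish ionic from osmotic stress. For the best independent transcripts, I would then disable the antisense promoter without changing the encoded protein and ask whether the sense RNA or protein responds differently to salt.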